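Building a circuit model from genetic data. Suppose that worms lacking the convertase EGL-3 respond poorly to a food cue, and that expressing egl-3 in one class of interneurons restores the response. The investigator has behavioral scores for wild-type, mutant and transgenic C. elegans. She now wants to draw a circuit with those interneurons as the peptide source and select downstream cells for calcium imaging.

The source must be established first. A transgenic convertase sometimes rescues from cells that do not detectably make its substrates, possibly through secretion. In insulin-dependent dauer formation, intestine can serve as well as neurons or better. That evidence is narrow, and laboratories disagree for unknown reasons. For other phenotypes, rescue can be complete from certain neurons and absent elsewhere, so this behavior needs its own test.

Express egl-3 in other neurons, intestine and muscle, which normally lacks it. Compare each line with non-transgenic siblings and check expression levels. Score rescue as (M − T)/(M − B), where M, T and B are the failure frequencies of mutant, transgenic and background animals. Rescue from muscle would suggest that the interneurons are just one of several workable enzyme suppliers.

Most importantly, delete endogenous egl-3 in those interneurons and confirm rescue with a single-copy insertion. Map candidate peptides separately and test whether rescue requires them. If removal impairs the response and the cells make a required peptide, the circuit has a sound starting point for imaging.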